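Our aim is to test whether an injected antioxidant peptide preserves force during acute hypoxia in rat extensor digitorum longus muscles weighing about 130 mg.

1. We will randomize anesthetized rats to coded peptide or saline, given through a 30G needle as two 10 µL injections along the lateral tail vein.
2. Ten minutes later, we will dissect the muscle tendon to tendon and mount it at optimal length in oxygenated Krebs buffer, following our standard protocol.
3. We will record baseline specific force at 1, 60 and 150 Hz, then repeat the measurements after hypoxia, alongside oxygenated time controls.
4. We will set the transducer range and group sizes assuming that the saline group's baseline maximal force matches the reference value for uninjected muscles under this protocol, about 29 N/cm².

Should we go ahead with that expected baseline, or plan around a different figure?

The reference value comes from uninjected muscles, so I need to ask whether anything done to the saline group would weaken the extensor digitorum longus before its first contraction. Two needle passes into a muscle this small could damage fibers and cause swelling. These injections go into the tail vein, however, and the needle never approaches the hindlimb, so that source of force loss is ruled out.

A systemic effect seems just as unlikely. The total volume is 20 µL, against a blood volume of roughly 15 to 20 mL for a rat with muscles this size. Adding about one part in a thousand of saline should not appreciably change electrolytes, circulation or muscle water content. Even a missed injection would only leave fluid in the tail. The peptide might alter baseline force, but that has no bearing on the saline estimate, and the baseline recordings will show it.

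I hesitate a little longer over muscle size. An isolated 130 mg muscle depends on diffusion for oxygen, and its core can run short, especially in a warm bath or with frequent tetani. But the reference was obtained under this same protocol, so it should already reflect those limits, along with the anesthesia, dissection and method of calculating cross-sectional area. Any further decline during the experiment will appear in the oxygenated time controls. I see no reason to discount the figure a second time.

For scale, assuming a fiber length of about 1.3 cm and ordinary muscle density, I get a cross-sectional area a little under 0.1 cm². That puts the expected maximal force near 2.7 N, with individual muscles falling on either side.

I am confident that the saline injections will leave baseline force essentially unchanged. I would go ahead with 29 N/cm² as the basis for both the transducer range and the group sizes.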